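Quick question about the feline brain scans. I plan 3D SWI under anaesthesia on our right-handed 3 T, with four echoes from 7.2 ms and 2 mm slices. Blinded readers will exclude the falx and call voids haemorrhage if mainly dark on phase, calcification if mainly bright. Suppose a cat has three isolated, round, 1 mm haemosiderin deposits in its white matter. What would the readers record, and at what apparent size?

Let's start with what the iron does to the field. Haemosiderin is paramagnetic, so each deposit raises the field at its poles along the magnet's axis and lowers it around its equator. With the usual right-handed convention and transverse slices, we expect a mainly dark phase centre, possibly with a bright rim. Calcium gives the reverse pattern.

Could the slicing and echoes confuse the two? A 2 mm slice averages the deposit with its surrounding field, and heavy iron loading can wrap the phase at later echoes. To reverse the call, that would have to make most of the focus look bright. This is mainly a problem with large, dense or irregular lesions, and we have small, isolated spheres, with a 7.2 ms echo to consult if needed. Real calcification cannot explain these three, since we have specified their composition. We should simply confirm the displayed polarity against a vein and read in the plane perpendicular to the main field.

Next we have the anaesthetic and its oxygen. These can raise venous oxygenation and make veins fainter, but they do not change the susceptibility of stored iron. Remaining veins can be followed across slices as tubes, so they are unlikely to add round lesions to the count.

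Finally, we have the hardware that comes with the cat. A microchip or the spring in an endotracheal tube's pilot valve can distort the field, but would have to reach the cerebral white matter to hide these foci. A chip between the shoulders usually spares it, and we can keep the valve away from the head.

So we expect the readers to record three haemorrhages, seen as voids with mainly dark phase. Dephasing extends beyond the iron, so each should look roughly 2 to 3 mm across, depending on iron load and in-plane resolution, growing at later echoes and appearing on one or two slices. That apparent size overstates the true 1 mm diameter.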